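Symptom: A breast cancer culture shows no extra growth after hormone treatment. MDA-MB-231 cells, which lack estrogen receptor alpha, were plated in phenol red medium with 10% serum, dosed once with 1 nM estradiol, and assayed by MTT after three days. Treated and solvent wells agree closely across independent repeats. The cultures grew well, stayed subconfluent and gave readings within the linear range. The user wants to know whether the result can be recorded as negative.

Estradiol growth readings can be falsely flat when receptor-positive breast cancer cells sit in their own conditioned medium, because accumulated secreted factors suppress a response they would otherwise show. For such cells, the remedy is sparse seeding with complete replacement of medium and treatment at the outset and daily.

That problem requires a receptor-driven response to suppress. This line lacks estrogen receptor alpha, so no stimulation is expected, and changing the medium would not uncover any. Accept the result and process it normally.

Subtract the cell-free blank from each reading. For each independent repeat, divide the mean treated signal by the mean solvent signal, then report the average ratio with its confidence interval. A narrow interval around 1 supports the statement that 1 nM estradiol caused no detectable change in MTT signal over three days. The healthy growth, linear readings and subconfluent wells give no reason to suspect an assay ceiling. There is no need to repeat the work with daily changes, a higher dose or stripped serum.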